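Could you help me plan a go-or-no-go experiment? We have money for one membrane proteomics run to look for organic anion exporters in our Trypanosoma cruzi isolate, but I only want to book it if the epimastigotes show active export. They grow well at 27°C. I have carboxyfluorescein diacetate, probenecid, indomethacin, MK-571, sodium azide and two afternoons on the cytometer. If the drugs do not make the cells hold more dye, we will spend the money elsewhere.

Most people would start by putting the tubes in the 27°C culture incubator, and that could cancel your project on a false negative. Probenecid, indomethacin and azide may barely shift the population there, while at 37°C you might see a third to a half of cells shift. Warm controls probably clear dye faster. Base your decision on 37°C, with a parallel 27°C arm for insect temperature. Evidence across strains is thin, so the paired arms also serve as your pilot.

1. Prepare cells in RPMI with vehicle, 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571, the most effective and ABCC-selective of these. Titrate nearby. Low doses hide inhibition, but 900 µM indomethacin and 300 µM MK-571 can be toxic over a day.
2. Pretreat separate cells with 40 mM azide for 60 minutes in glucose-free PBS. Keep them and their controls in PBS throughout. Also prepare untreated cells with and without glucose.
3. Load one million cells per tube with 5 µM dye for 30 minutes at the assay temperature, with inhibitor or vehicle. Reserve an aliquot on ice.
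4. Centrifuge at 1,000 × g for 10 minutes and resuspend in prewarmed, dye-free medium with the same transport inhibitor.
5. Allow 30 minutes of efflux at the assay temperature. Spin, resuspend in cold PBS and hold on ice until acquisition.
6. At each temperature, gate at the matched control's 95th percentile and subtract its positive percentage.
7. From medians, calculate the inhibition index (treated divided by control) and efflux index (after loading divided by after efflux). Expect glucose to roughly double the latter, or more.
8. Check viability for all treatments at 37°C, and compare the reserved aliquots for loading differences.

Book the proteomics if viable cells show inhibitor-sensitive, energy-dependent export at 37°C, even if the cooler arm looks flat. You will have evidence of ABCC-like activity, with the protein still to be identified.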